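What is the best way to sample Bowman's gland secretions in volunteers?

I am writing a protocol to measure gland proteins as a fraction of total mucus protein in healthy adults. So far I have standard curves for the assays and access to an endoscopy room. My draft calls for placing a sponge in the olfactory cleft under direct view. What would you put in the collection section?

Use a small head-down lavage. With the volunteer kneeling, forehead on the floor, instill 1 mL of 37°C saline into one nostril. Wait one minute, collect the drainage as they stand, and snap-freeze it. Divide target concentration by total protein concentration.

Even a perfectly placed sponge probably gathers mostly respiratory mucus. Lavage is more dilute, but expect its protein to be about tenfold richer in the gland marker LCN15. Support is limited to that marker, so for other targets, try both methods in opposite nostrils and compare enrichment over respiratory mucus.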